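Swapping serine for alanine is meant to show what an enzyme does without phosphorylation. At one position in phospholipase D1, I read, it reportedly abolishes even resting activity, and nobody knows why. A dead enzyme answers no stimulus, so phosphorylation looks all-important. Glutamine blocks the modification and leaves the enzyme working.

Likewise, stripping aromatic residues from the protein TDP43 prevents droplets, but also removes tryptophans that separately assist RNA splicing. Replacing just the phenylalanines stops droplets with little harm to splicing. In both cases, a second way of removing the function exposes the first one's collateral damage.

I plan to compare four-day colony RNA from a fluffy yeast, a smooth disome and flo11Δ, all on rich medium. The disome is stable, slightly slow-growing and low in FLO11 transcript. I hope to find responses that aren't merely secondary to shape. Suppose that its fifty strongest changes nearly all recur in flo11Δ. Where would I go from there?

I would be judging a trait by just one way of abolishing it, so any other casualty would swell its apparent importance. Here flo11Δ is my alanine. Along with structure, it loses normal expression of many genes, including the upstream regulators TEC1 and MGA1, probably through feedback. My disome could match it through shortage of Flo11, and I would dismiss fifty leads as by-products of shape.

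Unlike the protein cases, the better alteration lies in another gene. Colonies lacking CIS3 can be just as smooth with very few expression changes. I'd build two independent cis3Δ isolates in the parent, check their smoothness and that most FLO11 expression remains, and sequence all four genotypes together. Then I'd compare magnitudes for those fifty genes, since genome-wide correlation can hide the difference. Any that stay unchanged in cis3Δ but move in flo11Δ I would report as consistent with reduced Flo11, without attributing them to smoothness.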